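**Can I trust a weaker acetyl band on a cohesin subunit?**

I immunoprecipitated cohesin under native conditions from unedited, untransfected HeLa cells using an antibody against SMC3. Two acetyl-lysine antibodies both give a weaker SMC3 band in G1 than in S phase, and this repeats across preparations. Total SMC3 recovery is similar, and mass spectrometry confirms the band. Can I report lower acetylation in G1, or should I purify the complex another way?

**Best answer:** Your cells make only native SMC3, and you captured it with an antibody against the protein itself. Purifying through a different subunit becomes important when the target carries a terminal fusion, such as GFP or HA, because the tag can suppress the modification being measured. Your SMC3 has no such addition, so that concern does not apply.

Keep your protocol. Using unsaturated exposures, divide the acetyl signal by total SMC3 in each lane, compare the ratios across replicates, and report lower detectable SMC3 acetylation in G1.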